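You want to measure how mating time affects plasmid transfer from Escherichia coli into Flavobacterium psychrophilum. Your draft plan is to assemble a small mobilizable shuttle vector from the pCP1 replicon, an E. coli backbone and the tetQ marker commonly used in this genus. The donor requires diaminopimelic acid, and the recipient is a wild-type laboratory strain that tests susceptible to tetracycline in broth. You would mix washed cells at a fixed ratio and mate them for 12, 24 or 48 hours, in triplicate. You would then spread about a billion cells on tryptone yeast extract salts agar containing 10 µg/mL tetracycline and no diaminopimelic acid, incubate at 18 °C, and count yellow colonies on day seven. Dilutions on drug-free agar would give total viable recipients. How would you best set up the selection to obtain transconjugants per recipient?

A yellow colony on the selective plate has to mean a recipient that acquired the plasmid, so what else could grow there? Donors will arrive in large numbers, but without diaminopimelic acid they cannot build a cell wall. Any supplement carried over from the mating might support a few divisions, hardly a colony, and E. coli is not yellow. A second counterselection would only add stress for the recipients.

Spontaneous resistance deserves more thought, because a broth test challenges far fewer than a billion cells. Would so many cells really stay suppressed until day seven? Here I have to rely on what has been found experimentally in F. psychrophilum, since the broth result cannot answer it. Tetracycline plates of this medium can produce hundreds of recipient colonies after six or seven days even when the donor has no plasmid. Whether mutation, drug decay or incomplete inhibition is responsible is unsettled, and the evidence covers few conditions. Still, that is as many colonies as a successful mating gives, so I could obtain convincing counts with no transfer at all.

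I would therefore build the vector with aac(6′)-aph(2″) in place of the tetQ coding region, under the same expression signals, and select with 10 µg/mL gentamicin and no diaminopimelic acid. That selection is usually much cleaner, with colonies appearing in three to five days at 18 °C.

A plasmid-free donor mating, plated at the same density and scored daily, must stay blank through the counting day. I would also extract plasmid from restreaked colonies, because direct PCR could detect leftover donor DNA. Only the confirmed share of the dilution-corrected count would be divided by viable recipients to compare the three mating times.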